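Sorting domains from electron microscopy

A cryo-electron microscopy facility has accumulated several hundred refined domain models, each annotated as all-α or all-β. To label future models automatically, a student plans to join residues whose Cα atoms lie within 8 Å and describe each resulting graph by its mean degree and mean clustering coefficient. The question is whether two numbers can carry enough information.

They can, but the distance largely decides it. At 8 Å, both helices and sheets produce abundant triangles, so the classes overlap. Near 5.5 Å, triangles persist mainly in helices. By 5.0 Å, little except the backbone survives.

Before judging the descriptors, rebuild the graphs from 5.0 to 8.5 Å, stepping finely below 6 Å. Fit a logistic regression on both averages at each distance, select the distance on training data, and test on withheld families. That test matters here because the supporting evidence comes from high-resolution, ligand-free crystal structures.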